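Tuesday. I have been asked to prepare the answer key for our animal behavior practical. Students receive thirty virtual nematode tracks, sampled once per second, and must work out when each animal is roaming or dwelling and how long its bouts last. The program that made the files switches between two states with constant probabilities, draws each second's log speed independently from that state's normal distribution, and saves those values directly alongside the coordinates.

My first thought is a two-state hidden Markov model with Gaussian emissions on log speed. Is there any reason to distrust it here? With filmed worms there would be. Jerks and tracking errors leave extreme values that survive a log transform, and a Gaussian can treat one of them as enough evidence to switch states. Long bouts then break into fragments. That is when I would want Student's t emissions, a pooled covariance and a fixed switching penalty.

But these log speeds were drawn from normal distributions and written straight to disk. No camera or tracker touched them. The Gaussian likelihood is the true one, so even an occasional large value will receive the weight it deserves. Heavier tails would only misdescribe the data.

I will fit the ordinary model, letting both means, both variances and the transition probabilities update freely, and keep the best likelihood from several starting points. Forward-backward will supply the state probabilities. Each mean bout duration is one second divided by that state's exit probability, which I can check against the program's settings.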